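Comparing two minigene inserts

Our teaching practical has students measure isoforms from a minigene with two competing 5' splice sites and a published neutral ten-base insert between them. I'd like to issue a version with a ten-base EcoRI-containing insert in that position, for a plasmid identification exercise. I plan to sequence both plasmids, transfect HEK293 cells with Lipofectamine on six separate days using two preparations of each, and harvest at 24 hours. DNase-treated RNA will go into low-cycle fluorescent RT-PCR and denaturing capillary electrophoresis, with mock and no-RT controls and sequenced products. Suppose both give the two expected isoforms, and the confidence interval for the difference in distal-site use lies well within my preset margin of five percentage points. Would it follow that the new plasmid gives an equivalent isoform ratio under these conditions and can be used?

Ten bases between competing splice sites can do real work, so we should start with the sequence itself. The EcoRI insert could create an enhancer or silencer, or alter local folding, and the original insert's neutrality tells us nothing about that. However, any resulting shift in site choice is what this comparison is built to detect. A new cryptic site should give an extra product, and we have the two expected isoforms, confirmed by sequencing.

Could the measurement hide a real shift? The shorter product may amplify or inject more efficiently, but the inserts are equal in length, so corresponding products from the two plasmids share that bias. Low cycle numbers limit plateau effects, and denaturing electrophoresis separates the heteroduplexes that could confuse a native gel. Leftover plasmid and endogenous transcripts are covered by DNase treatment and the no-RT and mock controls.

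We might also worry that the insert stays in the proximal-site transcript and could change its stability, perhaps by introducing a stop codon. In principle, altered decay could offset altered splicing. That would matter if we claimed identical splicing mechanisms, but our claim concerns the isoform ratio at 24 hours, which is also what the students measure. Transfection efficiency and plasmid quality could nudge that ratio, but six days and two preparations of each sample the variation relevant to a practical.

Then there is the logic of calling two things equivalent. We are relying on an interval well inside a margin chosen beforehand, which is positive evidence that any difference is too small to matter here. For the identification exercise, the full plasmid sequences already tell us which EcoRI fragments to expect.

The remaining risk of a meaningful hidden difference looks small, so we should go ahead as planned. Given those results, we can be confident that the new plasmid gives an equivalent isoform ratio, within five percentage points under these conditions, and can be used in the practical.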